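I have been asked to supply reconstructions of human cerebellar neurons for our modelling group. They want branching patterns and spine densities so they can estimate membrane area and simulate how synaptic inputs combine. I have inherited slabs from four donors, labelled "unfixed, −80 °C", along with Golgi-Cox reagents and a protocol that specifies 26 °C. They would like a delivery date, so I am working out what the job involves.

The detail that matters is that these slabs were frozen unfixed. Their enzymes will resume digesting them on thawing, probably faster than the stain can penetrate at 26 °C. I could end up with about a quarter of the neurons that cold staining would show, and with dendrites missing many spines. The modellers would then underestimate membrane area and build that decay into every simulation.

I will therefore impregnate in ice water for 30 days. First I will make up 1% each of mercuric chloride, potassium dichromate and potassium chromate and chill it. Silver nitrate is no substitute, as it mostly picks out vessels in the cold. I will thaw each slab only enough to cut it to 3 mm and immerse it straight away, along with a spare.

The sealed jars must stay dark and iced, so I need weekend cover. My fallback is the 4 °C refrigerator. Fresh, chilled solution goes in on days 1, 8, 15, 22 and 28. Stopping at day 15 is tempting, but I would get the cell bodies without all the branches and spines that the models need.

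On day 30 the tissue goes into 30% sucrose for three days, and then I will cryosection at 100 µm. Starting with the spare, I will measure somata per field, spines per 100 µm and Sholl intersections, judging completion by the last two. This brain was not perfused, so I must keep stained vessels out of my tracings.

Cold may leave distal dendrites unfilled, which also affects membrane area. I will run one warmer piece from the same donor, region and depth to compare reach. That also checks the gain in yield, for which evidence is still thin. I will tell the modellers that traced lengths are minimum values and that tracing can begin in about five weeks.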